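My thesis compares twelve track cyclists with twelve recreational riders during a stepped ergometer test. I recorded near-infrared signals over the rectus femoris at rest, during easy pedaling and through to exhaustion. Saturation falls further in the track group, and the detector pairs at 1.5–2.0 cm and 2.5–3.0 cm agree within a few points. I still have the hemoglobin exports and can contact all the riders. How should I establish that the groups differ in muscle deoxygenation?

Your readings come from light that has traveled through skin, fat and muscle, and the instrument derives saturation from how steeply that light fades with distance. Skin pigment dims all distances about equally and largely cancels. Fat takes up part of the volume sampled by both pairs. It resembles muscle in saturation at rest but changes less during exercise, so just a few millimeters can reduce both falls similarly. Your track cyclists could therefore appear to desaturate more partly because their thighs are leaner.

1. Bring everyone back soon, however lean, and measure adipose thickness exactly where the probe sat. This is the most important addition to your data.
2. From each pair's oxygenated and deoxygenated concentrations, compute HbT = HbO + HbR and SmO2 = 100 × HbO/HbT.
3. Subtract SmO2 at exhaustion from SmO2 during easy pedaling. Rest is a poorer baseline, because starting to move can alter blood flow and tissue geometry.
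4. Compute 100 × (HbT_long − HbT_short)/HbT_short for each rider. A positive result suggests that the longer pair reaches more hemoglobin-rich muscle beneath the fat, which can happen even when saturations match.
5. Plot fall against thickness for each pair, fit fall = a + b × thickness, and give b with its confidence interval. A negative b supports dilution. A flat line is inconclusive with few riders or similar thicknesses.
6. Add training group to the model, along with sex if it varies. If the groups barely overlap in thickness, say that you cannot separate training from fat.

Write that the choice of separation made little difference. If falls depend on thickness, describe them as probably attenuated and present the adjusted group comparison. Support for this approach is modest and correlational, and without a muscle-only reference you cannot say how large the true falls were.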